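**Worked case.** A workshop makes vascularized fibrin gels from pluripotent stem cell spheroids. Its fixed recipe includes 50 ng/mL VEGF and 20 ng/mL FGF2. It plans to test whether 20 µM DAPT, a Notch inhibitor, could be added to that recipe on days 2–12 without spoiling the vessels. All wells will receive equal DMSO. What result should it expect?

Solvent damage cannot explain a difference, since DMSO is matched.

The test does use just one environment, and a dependence seen in one may vanish in another. Arabidopsis seedlings mildly short of auxin, for instance, can root almost normally on flat plates but fail on upright ones moved from dark to light, for unknown reasons. These gels are also conditional: without added VEGF and FGF2, DAPT leaves thinner vessels of normal total area. A general screen therefore needs both media.

The workshop, however, asks only about its own recipe, and nothing found in another medium could change that answer. It should compare DAPT with vehicle in the production medium alone, image on days 12–14, and expect rounded endothelial cells with no vessels.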